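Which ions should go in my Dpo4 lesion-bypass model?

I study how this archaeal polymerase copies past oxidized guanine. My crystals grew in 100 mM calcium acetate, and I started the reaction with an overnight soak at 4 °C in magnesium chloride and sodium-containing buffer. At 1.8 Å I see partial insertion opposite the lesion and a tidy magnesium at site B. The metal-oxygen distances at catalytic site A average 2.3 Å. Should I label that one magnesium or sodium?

Best answer: Test a calcium/magnesium mixture before choosing either. Calcium from the growth drop can still fill roughly three quarters of a polymerase's site A after a day in concentrated magnesium. Your site B says little about this, since its metal may swap along with the nucleotide. Insertion does not settle it either. Product builds up all night, while the metal density records only the moment you froze the crystal.

1. Write down every cation from purification through cryoprotection. Since yours include concentrated calcium, place calcium at 0.7 and magnesium at 0.3 as alternatives in site A.

2. Refine these occupancies without letting their sum exceed one, and hold the B-factors close to those of the coordinating oxygens. Give site B and the reactant/product fractions their own parameters. Restart from other ratios to see whether the runs agree.

3. Examine the scattering. Calcium ions carry 18 electrons, against 10 for both of your candidates, so modeling a calcium-rich site with either tends to leave positive difference density or an oddly low B-factor. Also refine calcium alone to get its occupancy, p. For a full site, the calcium fraction is about (18p − 10)/8, which means that p near 0.56 requires no calcium at all.

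4. Remeasure the distances with loose restraints. Expect about 2.1 Å for magnesium, 2.3-2.5 Å for calcium or sodium, and intermediate lengths for mixtures. Your 2.3 Å cannot establish sodium.

5. Compute an anomalous difference map if you can, preferably from longer-wavelength data. Calcium signals much more strongly than either light ion. Trust an absent peak only if sulfur or phosphorus shows up.

Report approximate occupancies. Support for the starting ratio is narrow, and Dpo4 may exchange completely under your conditions. If you find no excess scattering, go ahead and choose between magnesium and sodium by geometry.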